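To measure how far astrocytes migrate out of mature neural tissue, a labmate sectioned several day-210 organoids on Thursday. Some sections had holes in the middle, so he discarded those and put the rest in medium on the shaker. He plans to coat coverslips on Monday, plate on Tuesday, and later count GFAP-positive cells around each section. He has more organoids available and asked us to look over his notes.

Empty glass could be read as poor astrocyte migration when the sections had simply never attached. Five days of floating can be enough to compromise adhesion. He should coat new coverslips first, cut his remaining organoids, and plate within that session after 1–3 hours of recovery. He should also keep hollow sections with sound rims, because losing the necrotic middle usually leaves tissue that sticks and produces outgrowth. Cutting ahead to avoid holes risks the whole assay. The time limit is uncertain, so he can plate Thursday's sections alongside to check.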